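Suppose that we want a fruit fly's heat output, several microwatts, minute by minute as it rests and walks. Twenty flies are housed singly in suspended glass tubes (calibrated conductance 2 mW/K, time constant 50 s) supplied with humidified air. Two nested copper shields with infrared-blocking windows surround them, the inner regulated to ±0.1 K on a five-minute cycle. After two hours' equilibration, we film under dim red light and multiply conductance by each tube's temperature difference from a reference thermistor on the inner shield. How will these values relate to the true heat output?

I'll begin with the size of the signal. A fly producing 5 µW warms a 2 mW/K tube by only 2.5 mK. The shield swings by 100 mK either way, so the method requires that swing to cancel almost perfectly between tube and reference.

Would it? The reference thermistor is attached to the shield and follows it promptly, while the tube follows with a 50-second time constant. For a roughly sinusoidal 300-second cycle, angular frequency times that time constant is about 1.05. The tube therefore lags by about 46 degrees, leaving a difference of roughly 72% of the shield's amplitude, or 72 mK. Multiplying by conductance gives about ±145 µW with no fly present. One-minute averaging removes less than a tenth of this, and two hours' equilibration cannot help because the disturbance keeps recurring. The shields and windows block outside influences, but this one comes from the inner shield itself.

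I also consider steady differences between tube and reference, such as thermistor mismatch or absorbed red light. Just 1 mK appears as 2 µW, so even an average over many cycles needs an empty-tube zero under the same light and airflow. The flies' own response to ±0.1 K should be only around a percent of metabolism, which is negligible beside these errors.

I expect the values to be dominated by a five-minute oscillation tens of times larger than the true output, nearly synchronous across the twenty tubes and negative about half the time. They will not track resting and walking as calculated. I would use matched empty tubes as references and reduce the shield's swing to a few millikelvin, since even a 1% mismatch in time constants leaves roughly 1 µW at the present swing. I would then correct for each tube's lag by adding its heat capacity, about 0.1 J/K, times the rate of change of the temperature difference, and verify recovery with a resistor delivering known microwatt pulses.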